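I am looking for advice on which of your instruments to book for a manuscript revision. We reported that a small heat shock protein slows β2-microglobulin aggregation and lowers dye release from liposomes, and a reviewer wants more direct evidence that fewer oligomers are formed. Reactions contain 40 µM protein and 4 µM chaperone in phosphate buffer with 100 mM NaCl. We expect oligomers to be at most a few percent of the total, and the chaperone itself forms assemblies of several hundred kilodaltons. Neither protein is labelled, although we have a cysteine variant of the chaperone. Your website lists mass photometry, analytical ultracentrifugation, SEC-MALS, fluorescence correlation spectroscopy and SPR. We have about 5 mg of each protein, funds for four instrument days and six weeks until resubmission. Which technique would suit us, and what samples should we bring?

I would book analytical ultracentrifugation, using sedimentation velocity. It needs no labels, works at your reaction concentrations, and separates monomer (about 1.6 S) from small oligomers and the much faster chaperone assemblies. A few percent is near its practical limit, however, and larger oligomers may overlap with the chaperone, so make the first day a pilot.

Bring β2-microglobulin with and without chaperone, sampled when dye release peaks, plus fresh monomer and chaperone incubated alone. Allow about 450 µL per sample and 20 mL of matched dialysis buffer. At 40 µM, absorbance at 280 nm should be near 1 in a standard cell, and each uses only about 0.2 mg. Gel filter the starting monomer, and stagger the reactions so that they arrive unfrozen. Spin out fibrils briefly, recording how much protein pellets, then run at about 42,000 rpm and 20 °C.

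If oligomers are measurable, spend two days obtaining three independent replicates and an additional later time point, which helps distinguish fewer oligomers from delayed ones. Test the same supernatants for dye release. Also check whether the chaperone peak gains signal or sediments faster, since it could be sequestering oligomers rather than preventing them.

Keep the fourth day in reserve. If the pilot shows nothing, the oligomers may be too scarce or dissociate during the hours of spinning. I would then try mass photometry on lightly crosslinked samples, with identically treated controls, although it misses species below roughly 40 kDa and would be only semiquantitative. SEC-MALS is better for stable, more abundant oligomers. FCS with your labelled cysteine variant, or SPR, would mainly report binding, which is not what the reviewer asked.

Aim to run the pilot within two weeks, leaving time to change method.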